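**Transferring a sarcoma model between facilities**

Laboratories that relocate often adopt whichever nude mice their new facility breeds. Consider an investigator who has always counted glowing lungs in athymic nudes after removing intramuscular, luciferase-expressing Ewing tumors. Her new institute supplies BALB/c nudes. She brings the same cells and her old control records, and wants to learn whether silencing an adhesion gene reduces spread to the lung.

She should score and power the experiment on histology from the outset. A different host can carry much smaller metastases in a similar proportion of animals. In BALB/c nudes, expect almost no glowing lungs, although half or slightly more of controls may hold microscopic deposits. Extra animals cannot make these visible.

Section every lung at even intervals and stain with hematoxylin and eosin. Detecting a halving from 60% requires about 42 evaluable mice per group. Because findings differ among laboratories, she should first compare imaging with sections in about ten untreated animals.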